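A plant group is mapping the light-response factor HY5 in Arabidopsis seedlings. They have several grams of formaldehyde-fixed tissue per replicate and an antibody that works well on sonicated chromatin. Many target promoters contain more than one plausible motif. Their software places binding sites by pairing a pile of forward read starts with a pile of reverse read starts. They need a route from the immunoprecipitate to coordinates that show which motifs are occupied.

A common shortcut is to tagment on the beads, expecting Tn5 to cut nearer the protein, but this scrambles the strand pattern that the software needs.

Consider a crosslink at x. A captured sonication fragment runs from x − a to x + b, with a and b positive. Its forward 5′ end is therefore left of x, and its reverse end is right. If breakage is symmetric, many fragments produce two lobes centered on x.

Now let Tn5 cut twice to the right of x. If the intervening piece survives washing, probably because Tn5 holds the pieces together, its forward end lies on the wrong side. Long fragments also offer more targets, which may explain why signal spreads over hundreds of bases. Sequence preference further biases the ends. Extra enzyme helps little, and correcting for the 9 bp duplication cannot separate the strands.

The procedure must therefore preserve the original breakpoints.

1. Sonicate consistently to short fragments, keeping a and b small, and immunoprecipitate.
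2. Elute, reverse crosslinks and purify. End-repair, A-tail, ligate adapters with T4 DNA ligase and index by PCR. This choice matters most.
3. Remove adapter dimers while retaining short inserts, and sequence paired-end.
4. Plot each strand's 5′ ends around strong, isolated motifs in 200 bp and 2 kb windows. The wider view reveals shoulders.
5. Subtract background and compute (forward ends left + reverse ends right)/(all ends in the window). Clean separation approaches 1, and complete mixing gives 0.5.
6. Measure the lobe separation d. Move forward ends right and reverse ends left by d/2, smooth, and take the summit as x.
7. Set a tolerance from summit-to-motif distances and replicate agreement. Report motifs closer together than this as unresolved.

The evidence covers few factors and the mechanisms are unproven, so run step 5 on a seedling pilot first.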